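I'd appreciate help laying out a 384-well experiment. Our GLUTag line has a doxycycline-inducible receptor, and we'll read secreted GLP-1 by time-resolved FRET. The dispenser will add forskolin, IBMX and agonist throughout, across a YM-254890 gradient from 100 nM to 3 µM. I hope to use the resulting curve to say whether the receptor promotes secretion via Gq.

First replace forskolin/IBMX with 300 nM PMA. YM suppresses forskolin/IBMX-stimulated GLUTag secretion across your range, so you would see inhibition even without the receptor. PMA's response is spared at the workable dose of 100 nM. Include PMA-only wells, induced and uninduced, with vehicle and every dose you retain. Confirm that they hold steady and that the agonist's effect, which PMA can diminish, stays visible. PMA also activates protein kinase C and might bypass Gq, so a flat curve cannot exclude some contribution. Claim Gq involvement only if the agonist's effect shrinks relative to dose-matched PMA-only wells.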